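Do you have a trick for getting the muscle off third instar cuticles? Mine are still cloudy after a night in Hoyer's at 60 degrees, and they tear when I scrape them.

Digest the muscle with KOH, as Hoyer's alone struggles with that much tissue. Slit the larvae or cut off one end, then heat in 10% KOH at about 70°C for 10 to 20 minutes, checking until they turn transparent. Wear eye protection.

Flush out the remains with a pipette, rinse well in water and then dilute acetic acid, and mount in Hoyer's. Any lingering greasy haze is probably fat, which an ethanol wash helps remove. Your existing preps can be soaked off in warm water and treated the same way.

KOH destroys fluorescence and epitopes, so if you need those, pin and fix fillets, then pluck the muscles at their attachments with fine forceps.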